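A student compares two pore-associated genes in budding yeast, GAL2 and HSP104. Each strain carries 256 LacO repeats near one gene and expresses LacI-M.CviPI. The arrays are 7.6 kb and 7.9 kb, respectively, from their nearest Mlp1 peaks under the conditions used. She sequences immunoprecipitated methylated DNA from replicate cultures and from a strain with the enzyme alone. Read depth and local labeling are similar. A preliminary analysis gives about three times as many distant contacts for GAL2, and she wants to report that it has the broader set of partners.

**Question 1. Could distance from the pore attachment sites account for the difference?**

It is not a plausible explanation here. That problem arises when an array lies within roughly 3 kb of an attachment site. Such an array detects far fewer distant contacts than one 6–9 kb away, probably because anchored chromatin explores little space. Had the HSP104 array been that close, she would have needed to move it outward. Both of hers are almost 8 kb from the nearest anchor, so they are suitably placed and well matched. She should go ahead with these strains.

**Question 2. How should she obtain the final counts?**

She first confirms from her records that all cultures received the same weak induction of about two hours, at a dose chosen to maximize local methylation over the enzyme-only control. She then sums reads within each nucleosome-depleted region, because equal-width bins would blend signal with poorly labeled DNA. For each strain, she accepts regions whose log2 fold change over the control exceeds 0.7 with an adjusted P under 0.05. Finally, she counts the accepted regions that are on another chromosome or more than 30 kb from the array.

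**Question 3. What may she conclude, and how can she support it?**

If the gap remains, she can take the straightforward reading that the GAL2 viewpoint has more detectable long-distance partners under these conditions. She should list the two anchor distances with the counts and confirm selected pairs by targeted 3C, since genome-wide ligation assays usually miss them.

To say that the contacts involve pores, she should compare the share of partners bound by Mlp1 with the share among all nucleosome-depleted regions. She can test dependence by deleting MLP1 and MLP2 together, which should remove pore-dependent distant contacts while leaving local labeling. As with any insertion, each result describes the tagged region in its own chromatin context.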